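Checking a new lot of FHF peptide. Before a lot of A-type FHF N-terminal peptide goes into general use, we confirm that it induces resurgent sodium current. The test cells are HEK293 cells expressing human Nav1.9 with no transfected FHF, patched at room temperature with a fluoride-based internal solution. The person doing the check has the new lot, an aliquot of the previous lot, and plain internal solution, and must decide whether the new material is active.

Judge the lot by the brief hump about 2 ms after repolarization. Nav1.9 also produces a slowly growing, lasting current without any peptide, so an inactive lot could pass if you scored the biggest current in the sweep.

1. Prepare pipettes with 1 mM new peptide, 1 mM previous peptide, or no peptide, and allow equal dialysis times. Do not use 200 µM Navβ4 peptide as the reference, because it fails on wild-type Nav1.9.
2. From −120 mV, apply +30 mV for 20 ms, followed by 100 ms steps from +10 to −100 mV in 5 mV decrements. Also record the transient peak near −30 mV to correct for expression.
3. Lay the normalized peptide traces over the blanks. Look first around −85 mV, where the additional hump should be clearest.
4. Choose one scoring interval, after the blanks' tails have largely ended and before their slow current emerges. Beginning at 4 ms can sacrifice around a fifth of the peak, so begin sooner if you can. Confirm the timing with the previous lot, since free peptide may differ from whole protein.
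5. Score each cell as 100 × (greatest leak-subtracted inward current in the interval)/(transient peak). Leave late current out of the calculation. Using it as a baseline deducts everything that grew after the hump and could fail a good lot.
6. Run a 1 s repolarization. The scored component should vanish while the slow one continues.
7. Log the final current against voltage as a separate item. Compare it with the shape of activation(V) × availability(V) × (V − Erev), where Erev is the reversal potential, using curves obtained with the same pipette contents. Agreement supports window current without proving it.

Accept the lot if its early score is clearly above the blanks and comparable to that of the previous lot.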